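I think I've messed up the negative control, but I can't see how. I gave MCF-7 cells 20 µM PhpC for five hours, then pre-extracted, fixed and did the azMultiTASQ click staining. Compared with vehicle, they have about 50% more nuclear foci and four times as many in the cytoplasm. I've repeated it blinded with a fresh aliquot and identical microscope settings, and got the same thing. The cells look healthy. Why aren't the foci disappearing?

You probably haven't messed up. With this protocol, PhpC alone can raise counts, mainly in the cytoplasm, so it isn't a dependable negative control. Instead, omit the probe and compete with excess pyridostatin after fixation.

To assess destabilisation, give vehicle or PhpC for one hour, then four more with or without 2 µM pyridostatin. Look for a smaller pyridostatin-induced rise over PhpC alone than over vehicle, in both fold change and added foci, since a higher baseline shrinks ratios. Confirm with a G4 reporter alongside its mutant.

Why counts rise is unknown. Altered translation, better probe access or stress granules could contribute. To investigate, compare vehicle and PhpC with and without pre-extraction, adding a G3BP1 co-stain and an RNase-treated pair, and measure total intensity too. An increase only after extraction suggests retention, G3BP1 overlap suggests stress granules, and more total signal without either favours access. RNase shows how much is RNA.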